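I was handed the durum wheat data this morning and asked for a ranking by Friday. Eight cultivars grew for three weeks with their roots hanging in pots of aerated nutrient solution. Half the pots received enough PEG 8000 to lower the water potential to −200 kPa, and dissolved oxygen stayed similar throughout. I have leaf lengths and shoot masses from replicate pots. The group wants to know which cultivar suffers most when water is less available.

Would stunting mean what it seems to here? In soil I would hesitate, because drying to −200 kPa can harden even loose loamy sand enough to stunt wheat by impeding its roots. But these roots hung in liquid, so nothing hardened around them, and there is no impedance to separate out.

I'll do the usual analysis: divide each cultivar's PEG mean by its control mean, calculate confidence intervals with pots as replicates, and rank the ratios. The lowest marks the greatest sensitivity to low water potential, which I'll note was imposed osmotically.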